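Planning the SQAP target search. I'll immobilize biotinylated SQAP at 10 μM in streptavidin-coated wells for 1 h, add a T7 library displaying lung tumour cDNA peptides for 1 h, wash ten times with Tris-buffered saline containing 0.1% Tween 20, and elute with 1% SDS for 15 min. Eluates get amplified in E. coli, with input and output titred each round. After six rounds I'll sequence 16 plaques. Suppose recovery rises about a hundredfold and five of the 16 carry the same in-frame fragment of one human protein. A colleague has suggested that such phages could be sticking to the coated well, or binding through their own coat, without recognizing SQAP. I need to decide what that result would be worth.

Let's start with what the phages see. Assuming 100 μL per well, we add 1 nmol of biotinylated SQAP to roughly 10 pmol of biotin sites. That hundredfold excess fills the pockets, and biotin stays put through an hour of binding and ten washes. We then have roughly 10¹² to 10¹³ ligands against perhaps 10⁹ to 10¹⁰ phages, so bait doesn't run out.

Could the coat be responsible? Every clone has essentially the same capsid, so coat binding gives a background in every round without favouring one insert. To reach five in 16 from roughly one in a million, our clone needs about an eightfold advantage per round. Faster growth could supply some of that, but it wouldn't raise the fraction recovered from the well a hundredfold. Growth also tends to favour short or out-of-frame inserts. The rising recovery and the in-frame fragment together point to binding through the displayed peptide.

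Could that peptide be binding the well? This is the stronger half of our colleague's point, because SDS releases phages whatever they were holding. However, the usual streptavidin-binding peptides use the biotin pocket, which we have filled, and the protein coating and ten Tween washes work against weak adhesion to plastic. A well binder would need to grip some other surface firmly enough to rival binders of a dense, exposed ligand. That is possible, but less likely here.

So we would have real enrichment and a credible candidate SQAP-binding fragment, worth following up. The five plaques are probably descendants of one clone, so they count as one hit, and they establish neither affinity nor a cellular target. We can run the selection as planned, then compare that clone's recovery on SQAP and biotin-only wells alongside insertless phage. We expect it to prefer SQAP, and would then test the purified protein against untagged SQAP.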